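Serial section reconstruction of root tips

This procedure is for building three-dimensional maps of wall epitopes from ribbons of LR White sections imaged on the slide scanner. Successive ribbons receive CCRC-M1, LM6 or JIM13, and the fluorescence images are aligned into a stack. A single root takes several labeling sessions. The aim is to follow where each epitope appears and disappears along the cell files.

LM and JIM antibodies can bind inconsistently in the 500 mM NaCl customary for CCRC antibodies. In a stack, this could create gaps that resemble developmental changes.

1. Mount CCRC ribbons on their own slides, so that they can be washed separately.
2. Make two bottles of 10 mM potassium phosphate, pH 7.2. Add NaCl at 29.2 g/L (500 mM) for CCRC and 5.84 g/L (100 mM) for LM and JIM.
3. Take all washes and the secondary diluent from the appropriate bottle, because bound primary is exposed to both. Preferably match the block and primary diluent too.
4. Record the buffers and keep them unchanged between sessions, so that ribbons remain comparable.
5. If only the rat antibodies (LM and JIM) look weak, stain spare neighboring sections at both salt levels under otherwise identical conditions before replacing the secondary. Include positive tissue and no-primary controls at each level. Specific recovery in low salt means the labeling needs repeating, while weak positive tissue at both levels directs suspicion to the antibodies.

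Support for 100 mM is anecdotal, so try step 5 before committing a whole root.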